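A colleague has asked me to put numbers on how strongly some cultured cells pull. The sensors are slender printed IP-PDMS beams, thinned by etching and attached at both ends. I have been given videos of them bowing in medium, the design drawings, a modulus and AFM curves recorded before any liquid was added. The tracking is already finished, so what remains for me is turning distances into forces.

Using those curves would probably make my forces about six times too large. Immersion itself softens these beams, while heat and a couple of days' soaking barely add to it. Models without prestress could leave me three to eight times too low, so I won't use them even as corrections.

I'll get AFM force against beam deflection in liquid, pushing sideways at midspan across the cells' range, and read forces from that. Meanwhile, I'll divide the dry stiffness by six and call it provisional, since that factor may not transfer to this design.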